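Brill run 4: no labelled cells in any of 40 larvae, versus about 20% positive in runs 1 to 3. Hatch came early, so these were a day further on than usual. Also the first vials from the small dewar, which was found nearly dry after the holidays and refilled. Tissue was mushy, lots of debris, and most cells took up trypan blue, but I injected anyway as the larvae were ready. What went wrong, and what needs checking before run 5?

You almost certainly injected dead cells, most likely because the vials warmed when the dewar ran low. Refilling cannot reverse that damage. The extra day of larval development is unlikely to explain zero positives, and would not explain the trypan blue result.

Before run 5, thaw another vial from the small dewar alongside one stored elsewhere, ideally from the stock used for runs 1 to 3, with the same reagents. If only the small dewar's vial is bad, storage is the likely culprit, although a poor freeze is possible if they are different batches. If both are bad, check the thaw, cryoprotectant removal, enzyme strength and digestion time.

Move the remaining vials to a reliable dewar, keeping them marked as suspect. Those stored lowest may have fared better, so test before discarding anything irreplaceable. Check the small dewar for outside frost or sweating, and weigh it daily for a week to compare nitrogen loss with its specification before trusting it again.

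For run 5, use unaffected stock or a fresh donor, test a vial a few days ahead, and set a viability cutoff of about 70 to 80% for injecting. Have a backup vial ready and time injections by larval stage, in case hatch is early again. Record run 4 as a failed cell preparation and exclude it from your colonisation estimate.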